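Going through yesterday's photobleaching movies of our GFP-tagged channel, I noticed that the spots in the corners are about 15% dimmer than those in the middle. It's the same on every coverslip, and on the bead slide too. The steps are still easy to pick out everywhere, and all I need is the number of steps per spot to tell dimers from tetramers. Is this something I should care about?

No, not for counting steps. A 15% falloff toward the corners is normal, and seeing it on the beads too shows that it comes from the illumination profile or collection optics. Corner spots will have slightly smaller steps and may bleach a little more slowly, but the number of steps stays the same.

Since you can resolve steps everywhere, use the whole field without correction. Just record long enough for the corner spots to bleach fully.

When you interpret the counts, remember that typically only about 80% of GFPs are fluorescent, so tetramers give three steps about as often as four. Fitting the step histogram to a binomial distribution takes care of that.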